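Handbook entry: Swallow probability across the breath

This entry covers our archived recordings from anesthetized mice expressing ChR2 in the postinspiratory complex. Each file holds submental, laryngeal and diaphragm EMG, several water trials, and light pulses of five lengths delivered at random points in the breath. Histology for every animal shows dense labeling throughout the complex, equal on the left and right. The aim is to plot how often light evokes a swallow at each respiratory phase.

Where expression is sparse and uneven, light can produce a swallow lookalike in which both channels fire, the larynx peaks first, and activity lasts only as long as the pulse. These animals are densely and evenly labeled, so that concern does not apply and standard scoring is appropriate.

1. Review each mouse's water trials, because they show its normal sequence of a submental peak followed by a laryngeal peak.
2. Mark light responses as swallows when they follow that sequence and outlast short pulses, since a triggered swallow finishes by itself. Accept smaller, briefer bursts than water produces, as these are normal with light.
3. Mark the remaining trials as laryngeal activation or no response. Mainly laryngeal activity that follows the pulse is an ordinary outcome in well-labeled animals.
4. Bin trials by respiratory phase at light onset, because swallows come most readily during inspiration and early postinspiration.
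5. Divide swallows by pulses delivered in each bin for each mouse, then average across all mice, since the animal is the unit of replication.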